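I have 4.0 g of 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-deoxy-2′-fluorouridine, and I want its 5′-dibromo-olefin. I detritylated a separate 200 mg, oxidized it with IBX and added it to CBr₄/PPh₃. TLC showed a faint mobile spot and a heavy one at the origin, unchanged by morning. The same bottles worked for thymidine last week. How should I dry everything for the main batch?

Blaming moisture would probably cost you the batch. With its base unprotected, this uridine gives a polar dead end, possibly because uracil attacks the 5′-aldehyde. Benzoylate N3 while the trityl still covers the hydroxyl, using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in room-temperature pyridine for 3–4 hours. Only then should you detritylate. Confirm by NMR that the imide NH has disappeared, and repeat your oxidation and olefination on a small sample before committing the rest. You can expect a yield of around half across those two reactions.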